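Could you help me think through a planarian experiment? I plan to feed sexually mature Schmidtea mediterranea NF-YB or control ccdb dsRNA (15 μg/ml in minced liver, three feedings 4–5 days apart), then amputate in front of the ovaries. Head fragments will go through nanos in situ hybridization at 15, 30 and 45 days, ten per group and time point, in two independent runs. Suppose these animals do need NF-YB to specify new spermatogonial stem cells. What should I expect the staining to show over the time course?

The stain reports nanos transcript, so it shows germ cells that have both formed and survived, whatever their origin or sex. Carried-over germ cells could therefore mimic new specification, but cutting in front of the ovaries should leave essentially gonad-free heads. A few fragments fixed just after cutting would confirm that. Regenerating ovaries can also express nanos, but they lie ventrally behind the brain, so you can distinguish them from the dorsolateral male cells.

The other way to get signal despite a real requirement is residual NF-YB. The knockdown would have to leave enough protein to support specification at nearly normal levels to hide the effect. Three feedings give existing protein time to turn over, and planarian RNAi is systemic and commonly lasts for weeks through regeneration, covering the period when germ cells first reappear. Some leakage is plausible, especially by day 45, but it should give sparse or delayed cells that still differ clearly from controls. Measuring NF-YB transcript in spare fragments would help you interpret any late recovery.

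If NF-YB were unnecessary for specification, you would instead see new dorsolateral cells in both groups at the early time point. Their later loss would suggest a maintenance role. This makes day 15 particularly informative, although a blank alone cannot exclude cells that formed and died very quickly.

Given your premise, I would expect controls to show scattered dorsolateral nanos-positive cells or small clusters by about day 15, with more and larger clusters at days 30 and 45. Unfed heads are small, so do not expect fully mature testes. The NF-YB fragments should show few or no such cells at day 15 and remain empty or strongly depleted at days 30 and 45. Provided they otherwise regenerate normally, your design should reveal that difference.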